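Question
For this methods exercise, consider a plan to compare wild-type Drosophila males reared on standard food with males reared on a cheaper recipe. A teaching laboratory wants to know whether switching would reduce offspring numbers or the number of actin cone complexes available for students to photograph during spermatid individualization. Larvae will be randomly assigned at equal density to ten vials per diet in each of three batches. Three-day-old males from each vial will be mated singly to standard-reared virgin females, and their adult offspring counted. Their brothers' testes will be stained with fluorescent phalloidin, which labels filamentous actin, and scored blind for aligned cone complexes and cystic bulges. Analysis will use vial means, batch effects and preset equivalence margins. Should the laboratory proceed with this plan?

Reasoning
Your larvae enter the vials at random and at equal density, so crowding and initial quality should not be confused with diet. The cheaper food could slow their development, which would matter if males were tested a fixed time after egg laying. You are using three-day-old adults, however, so age is matched, and any remaining delay in sperm production is part of what the class would experience.

The food could also kill weaker larvae and leave unusually robust males. That would complicate a claim about how nutrition affects spermatogenesis, but your question concerns the males available to students, and those are the survivors you sample.

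Next, each male meets a standard-reared virgin, which keeps the mother's rearing diet out of the comparison. Counting adult offspring combines courtship, sperm transfer and offspring survival, and one female's egg supply could conceal a modest fall in sperm production. Yet offspring number is itself what the laboratory cares about, and the supply of structures to photograph is measured separately.

The brothers go to dissection, so the mating test cannot alter the testes being scored. Phalloidin labels other actin, including that in the testis sheath, but individualization cones are known to be bright and distinctive, and they remain visible as they travel within cystic bulges. A count at one moment cannot distinguish faster production from slower passage, so stalled complexes might make a poor diet look productive. Here, though, alignment is scored blind, fertility is measured alongside, and the number visible at one moment is exactly what a student gets to photograph.

Finally, the observations become vial means, which avoids treating flies that shared food as independent. Thirty vials per diet across three batches is reasonable replication, and preset equivalence margins prevent a noisy result from passing as evidence that the diets are alike.

None of these objections undermines the decision you need to make, and I am confident that the design suits it. The laboratory should proceed as planned.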